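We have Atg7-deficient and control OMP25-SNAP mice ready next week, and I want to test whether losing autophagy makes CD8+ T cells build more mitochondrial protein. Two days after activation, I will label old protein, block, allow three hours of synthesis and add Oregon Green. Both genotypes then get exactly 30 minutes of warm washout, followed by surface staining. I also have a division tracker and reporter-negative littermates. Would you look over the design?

Remove the warm washout, because it favors your hypothesis. Control cells will be clearing labeled mitochondria during it while the knockouts retain more. The knockouts could finish brighter with no increase in synthesis, however exactly you time the tubes.

Use 5 µM Oregon Green for 30 minutes at 37°C, follow with three cold washes, and acquire promptly from ice. Limit surface staining to a brief, cold step. Check that reporter cells stand well above littermate and freshly blocked cells, adding washes if necessary.

As labeling ends, also split each genotype into vehicle and 20 nM bafilomycin A at 37°C, for readings at 30, 60 and 120 minutes. Within matched division and old-label gates, subtract the reporter-negative median for that time to obtain S(t). Compare S(0) for synthesis and S(t)/S(0) for retention.

If a dim population develops in controls and is reduced by bafilomycin or Atg7 loss, attribute it to clearance. Interpret even a higher knockout S(0) cautiously, since those cells may also have lost less protein during synthesis and labeling.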